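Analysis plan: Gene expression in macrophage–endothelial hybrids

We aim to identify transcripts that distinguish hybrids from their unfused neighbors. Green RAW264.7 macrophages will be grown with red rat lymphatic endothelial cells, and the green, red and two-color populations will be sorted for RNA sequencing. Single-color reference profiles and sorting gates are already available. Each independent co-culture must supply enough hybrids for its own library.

Generate the hybrids without serum. After overnight attachment in 5% FBS, we will wash three times and maintain cultures for five days in low-glucose DMEM plus 1% BSA, omitting growth factors. Ordinary growth medium would cut the double-positive fraction more than tenfold, letting doublets and other background contaminate the libraries heavily.

Unfused comparators will come from the same starved wells, so that starvation responses are not attributed to fusion. A 10% FBS co-culture will provide the negative control. Because engulfment also produces two-color cells, sequencing will proceed only after imaging confirms shared cytoplasm and multiple intact nuclei.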